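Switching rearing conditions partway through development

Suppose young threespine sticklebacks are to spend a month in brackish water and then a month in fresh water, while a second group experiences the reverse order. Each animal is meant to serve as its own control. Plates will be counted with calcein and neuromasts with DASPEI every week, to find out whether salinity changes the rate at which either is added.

A quick analysis could mistake poorer labelling in the second month for slower development. Calcein bears repetition, but recurrent DASPEI staining makes neuromasts label unreliably in young sticklebacks, an effect known only anecdotally and with mixed results across laboratories. Test it over the full schedule by comparing counts and brightness in restained fish and stage-matched siblings receiving their first DASPEI, under identical conditions. Unless both label well and agree, count neuromasts in fresh fish from each treatment at each date, and follow plates in a separate, calcein-only cohort.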